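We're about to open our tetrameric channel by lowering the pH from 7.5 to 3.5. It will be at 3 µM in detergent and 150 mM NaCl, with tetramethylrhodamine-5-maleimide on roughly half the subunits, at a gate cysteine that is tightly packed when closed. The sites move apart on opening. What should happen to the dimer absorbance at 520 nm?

Notice that your label is joined almost directly to a part that goes from cramped to loose. Two flat molecules can be very near each other and still fail to stack if neither can swivel. Easing the restraint may help them more than the extra distance hurts.

The natural prediction is a fading band, but at this gate be prepared for growth, probably because opening lets the rhodamines line up. Don't mistake that for failed activation. The behaviour is established for only one site, so check its direction with your two known states.

Stacking reports room to orient along with proximity, which makes A520/A554 useful only as a calibrated indicator of state. To see the separation, measure anisotropy, which should rise on opening as dye-to-dye energy transfer declines. Include protein with 0.05–0.1 dye per subunit, whose anisotropy should barely change, and verify that mean lifetime is the same for both labelling levels at both pH values.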